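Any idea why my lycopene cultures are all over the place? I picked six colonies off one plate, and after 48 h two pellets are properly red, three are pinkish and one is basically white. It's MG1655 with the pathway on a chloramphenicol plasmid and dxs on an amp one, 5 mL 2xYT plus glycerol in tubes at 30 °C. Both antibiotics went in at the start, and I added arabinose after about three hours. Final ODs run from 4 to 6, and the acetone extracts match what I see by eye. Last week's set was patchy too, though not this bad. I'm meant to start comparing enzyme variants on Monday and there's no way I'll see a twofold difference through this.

My best bet is that you're selecting for cells that have lost or broken the pathway. Lycopene and excess Dxs are both burdensome, so poor producers take over. In order, I'd suspect:

1. Instability from leaky expression. Retransform both plasmids, add 0.2% glucose to plates and starters to repress the arabinose promoter, and keep starters short. Use 100 µg/mL carbenicillin, and remove the glucose before production.
2. Uneven induction. MG1655 eats arabinose and responds all or none at low doses. Match starting ODs and induce with 0.2% at OD 0.5.
3. Variable aeration. Use 2 to 3 mL per tube, identically tilted, or baffled flasks.

Today, plate diluted red and white cultures on plain LB and each antibiotic separately. Fewer colonies on an antibiotic means plasmid loss. If both plasmids remain, sequence them from the white culture, looking for insertions or deletions. Also run six replicate tubes from one fresh starter beside six separate colonies. Scatter only between colonies points to genetics, while equal scatter in both points to handling.

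For Monday, use at least four fresh transformants per variant plus a reference. Extract in dim light and normalise absorbance at 474 nm to OD. Variation below about 20% should reveal a twofold difference. If it stays patchy, move dxs to a lower-copy vector or try BW25113, which can't consume arabinose.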